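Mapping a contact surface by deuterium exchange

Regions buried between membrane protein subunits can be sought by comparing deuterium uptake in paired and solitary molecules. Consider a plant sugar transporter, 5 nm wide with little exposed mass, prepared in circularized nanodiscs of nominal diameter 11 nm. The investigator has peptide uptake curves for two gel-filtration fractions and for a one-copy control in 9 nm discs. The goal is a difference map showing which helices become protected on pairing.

The sign of this map depends on knowing which fraction contains pairs. Choosing the earlier fraction by habit can turn protection into apparent exposure. A circular scaffold limits the perimeter, so the second subunit evicts lipid, and the resulting particle may elute later. It may even run with the smaller one-copy control.

Begin with geometry. The bilayer is about 9 nm wide, too narrow for two subunits without deformation. Its lipid count is approximately 2(A − nP)/0.6, where A is bilayer area and P is subunit footprint, both in nm², and n is occupancy. With A = 64 and P = 20, the second subunit removes nearly half the remaining lipid. The later fraction is thus the tentative pair.

This reasoning has been tested very little, so establish occupancy from cryo-EM class averages of both fractions. Only then subtract one-copy uptake from two-copy uptake, reading negative values as protection, which may reflect altered lipid contacts as well as pairing. Examine the control too, because a tight disc can shrink, lose lipid and change the protein's conformation.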